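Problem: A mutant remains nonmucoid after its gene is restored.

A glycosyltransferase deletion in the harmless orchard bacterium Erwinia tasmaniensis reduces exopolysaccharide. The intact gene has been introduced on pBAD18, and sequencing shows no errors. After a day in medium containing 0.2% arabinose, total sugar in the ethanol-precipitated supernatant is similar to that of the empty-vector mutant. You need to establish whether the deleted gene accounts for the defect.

Possible cause: The cells may be making too much enzyme. Basal transcription from pBAD18 can be enough for full rescue, while standard induction can lower exopolysaccharide to mutant levels, even in wild-type cells. An induced culture alone cannot distinguish this from an inactive clone.

Procedure:

1. Transform both the wild type and the mutant with the clone and, separately, with empty pBAD18.
2. Raise precultures without arabinose. Use an assay medium lacking glucose, which would repress basal transcription.
3. Divide each strain between no arabinose and 0.2%. Ideally include 0.0002%, 0.002% and 0.02% as trial doses, remembering that weak induction can vary between cells.
4. Plot growth, collect cultures at the same phase, and divide polysaccharide by cell density. Induced cells may lag by hours, which this division alone will not fix.
5. For every dose, including zero, compute percent rescue as 100 × (C − M)/(W − M). C is the mutant with the clone, M is the mutant with empty vector, and W is the wild type with empty vector, all at that dose.

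Interpretation: Begin with the cultures that received no arabinose. If they show rescue reproducibly, the gene complements, even when induction abolishes the effect.

Next, compare the two wild-type strains. Wherever the induced clone reduces yield or delays growth, a lack of rescue is no evidence against the gene.

Raise the dose if rescue is incomplete and the wild type remains healthy. Adopt the smallest dose that gives near-wild-type yield and normal growth. Should every dose fail, test a single copy with its native promoter before abandoning the assignment.

Limits: Support for this effect is thin, and its mechanism is unknown. Highly expressed genes or tighter vectors may require induction, so always run both conditions. Where possible, score another trait, such as phage binding, across the doses, since it may need a different amount of enzyme.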